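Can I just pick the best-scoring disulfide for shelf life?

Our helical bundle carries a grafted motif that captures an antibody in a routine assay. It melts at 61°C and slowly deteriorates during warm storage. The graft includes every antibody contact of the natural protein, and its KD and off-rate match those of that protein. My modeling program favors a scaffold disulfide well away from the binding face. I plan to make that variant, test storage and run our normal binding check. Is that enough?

Best answer: Yes, make that variant and compare its storage stability and binding with the parent's. A distant disulfide can raise affinity more than tenfold when a folded bundle holds its motif in the wrong geometry, so an underperforming graft deserves candidates at several locations. Your graft already binds as well as the natural protein with the same contacts, which leaves little of that deficit to recover. You have no need for a wider affinity search. Confirm that the product is monomeric, and keep it if it stores better and passes your binding check.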